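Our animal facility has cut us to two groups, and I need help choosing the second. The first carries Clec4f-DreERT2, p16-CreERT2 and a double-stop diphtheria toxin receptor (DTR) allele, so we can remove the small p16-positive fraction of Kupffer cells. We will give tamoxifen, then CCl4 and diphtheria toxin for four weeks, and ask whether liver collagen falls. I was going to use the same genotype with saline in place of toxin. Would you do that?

I would use Clec4f-DreERT2;DTR littermates without p16-CreERT2, on identical tamoxifen, toxin and CCl4 schedules.

Dre leaves the whole Kupffer lineage relying on one stop. Slight read-through could let weeks of toxin kill bystanders and alter fibrosis, perhaps masking a benefit. Saline controls would miss this, as would mice without Dre. Bystander killing is roughly population size × fraction recombined × probability of lethal leak, so match the driver with the larger population.

Support for this is limited to a hepatocyte driver, and the mechanism is unconfirmed. Check your line as follows.

1. Run the full schedule in the control genotype without CCl4, with and without toxin. Measure ALT, cell death and collagen, even if no reporter is visible.
2. Pick the shortest course that depletes your target with little damage. Retest before exceeding four weeks, and change systems if background nears your expected effect.
3. Score the main cohort by zone, watching for scar outside zone 3, the main site of CCl4 injury.
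4. Disclose that p16 knock-in and Cre effects are unmatched.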